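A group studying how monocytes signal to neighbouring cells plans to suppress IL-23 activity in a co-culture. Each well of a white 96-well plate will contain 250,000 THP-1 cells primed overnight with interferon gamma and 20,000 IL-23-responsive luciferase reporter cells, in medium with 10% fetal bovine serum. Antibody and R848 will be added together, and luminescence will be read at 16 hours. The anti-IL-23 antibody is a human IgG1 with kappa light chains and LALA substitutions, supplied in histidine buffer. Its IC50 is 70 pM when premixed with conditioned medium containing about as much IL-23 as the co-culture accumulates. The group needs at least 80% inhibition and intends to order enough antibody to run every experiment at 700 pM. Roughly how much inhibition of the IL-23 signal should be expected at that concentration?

A simple inhibition curve with unit slope predicts 700/(700 + 70) = 91%. That assumes the potency measured after premixing carries over to cytokine being secreted beside the responding cells.

Several possible differences are minor. The IL-23 amounts are matched, so antibody depletion is already reflected in the IC50. LALA greatly reduces Fc receptor binding on primed monocytes, the histidine buffer will be heavily diluted, and IgG should be stable for 16 hours.

Timing is harder to dismiss. Premixing lets antibody bind before any receptor sees the cytokine. In co-culture, each new molecule emerges free, even though antibody was added at the start. Assuming an association rate of 10⁵ to 10⁶ per molar per second, capture at 700 pM takes between 1/(10⁶ × 7 × 10⁻¹⁰) ≈ 1,400 seconds and ten times that.

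Meanwhile, 270,000 cells on about 0.32 cm² form an essentially continuous layer, putting reporters against producers. With a diffusion coefficient near 60 µm² per second, IL-23 travels 20 µm in about 20²/(6 × 60) ≈ 1 second. It can therefore reach receptors long before antibody captures it.

The antibody should still work in part, because most IL-23 diffuses into the medium and would otherwise build up over hours. For steady secretion from the floor of an unstirred well, the fraction of free cytokine remaining there is roughly the square root of capture time divided by secretion time. Taking about 40,000 seconds of secretion gives √(1,400/40,000) ≈ 0.19 for fast binding and √(14,000/40,000) ≈ 0.59 for slow binding. With a proportional reporter, inhibition would range from about 100 − 59 = 41% to 100 − 19 = 81%.

The planning estimate is therefore roughly 60% inhibition, with 700 pM more likely than not to miss the 80% requirement. A shortfall from 91% is fairly likely, but its size is uncertain because the binding rate and reporter response are assumed. Before ordering, the group should titrate the antibody in the actual co-culture from 0.7 to about 100 nM, expecting to need several to tens of nanomolar.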